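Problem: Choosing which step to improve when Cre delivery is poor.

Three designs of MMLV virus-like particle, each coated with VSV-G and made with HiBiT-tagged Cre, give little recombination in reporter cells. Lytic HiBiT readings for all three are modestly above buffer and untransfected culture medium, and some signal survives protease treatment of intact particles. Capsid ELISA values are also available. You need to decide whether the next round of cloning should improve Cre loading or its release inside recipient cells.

Concluding that Cre is already loaded could send you off to improve the release of cargo that is not there. MMLV/VSV-G particles without a tag can generate signal in the lytic assay, which neither buffer nor untransfected medium will show. The source is unproven, but if it is an internal particle protein, it could survive protease and resemble packaged Cre. Settle the question against untagged particles first.

1. Prepare each design with and without the tag on Cre, side by side. Make about three independent preparations and concentrate them all the same way. This is the essential control.
2. Determine the particle content of every preparation by p30 ELISA.
3. Load a single plate with buffer, standards, and each preparation at full, one-tenth and one-hundredth strength.
4. Subtract buffer and keep the readings within the linear range. Calculate the specific signal as S = T − U × (Pt/Pu), where T is the tagged reading, U is the untagged reading, and Pt and Pu are the respective particle inputs.
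5. Scale the untagged readings to the tagged input and find their standard deviation across preparations. Repeat wells are no substitute, because background can be highly reproducible.
6. If S is greater than three of these standard deviations, convert it with the standard curve and express Cre per unit of p30. If it is not, record Cre as undetected above particle background and leave that design unranked.
7. Verify weak positives with a Cre immunoblot. Repeat the protease protection test with untagged particles treated in parallel before calling the cargo packaged.

If no design clears the background, you have no evidence of loading, so address that first. If protected Cre is confirmed, release becomes a reasonable target, although the corrected amount may still be too small for efficient delivery.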